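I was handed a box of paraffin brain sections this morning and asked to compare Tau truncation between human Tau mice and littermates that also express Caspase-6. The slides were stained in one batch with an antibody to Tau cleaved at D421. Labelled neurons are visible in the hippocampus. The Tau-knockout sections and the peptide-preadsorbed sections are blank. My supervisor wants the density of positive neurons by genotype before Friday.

Before counting, I should decide whether labelling here means cleavage. The case where I would doubt it is Tau-C6g, the antibody for the D13 cut. It can label paraffin sections of mouse brain that contain none of its epitope, so even convincing neurons may reflect another target. For that antibody I would turn to a denaturing blot with Caspase-6-digested recombinant Tau as the standard, and leave a negative blot uninterpreted.

These slides use a D421 antibody, though. Cross-reactivity belongs to a particular antibody under particular conditions, and this one has passed its own checks in this batch. Tissue without Tau is blank, and the peptide removes the signal. I can count as usual.

I will have the slides coded, outline the hippocampus at matched levels and apply one threshold throughout. I will divide positive neurons by outlined area, average the sections within each mouse, and compare genotypes with the mouse as the unit. Friday's figure will show the density of neurons containing D421-cleaved Tau, with a confidence interval for the difference.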